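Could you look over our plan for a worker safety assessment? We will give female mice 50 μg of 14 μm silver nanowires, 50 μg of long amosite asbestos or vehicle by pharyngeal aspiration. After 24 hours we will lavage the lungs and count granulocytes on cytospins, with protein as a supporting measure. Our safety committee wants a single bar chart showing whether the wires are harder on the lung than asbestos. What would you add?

That chart could present asbestos as the gentler fibre when it does more damage. At this dose and time, long amosite produces worse lesions than these wires, yet it can give fewer lavage granulocytes. Washing retrieves only cells lying free in the airspaces, and protein can miss the lesions too.

In well-replicated groups, lavage one lung of each mouse and note the volume returned. Fix the other unwashed and score it blind for interstitial thickening and for infiltrates around bronchioles and vessels. Stain both for neutrophils.

I would keep an open mind about why a count comes out low. Finding that washing leaves a larger share of neutrophils behind with amosite would move me towards undercounting. Finding few even in its unwashed lung would move me towards a true count, with damage of other kinds.

If lavage and tissue agree, your chart will do. If they conflict, try giving the committee two panels, one for counts and one for lesions, and leave the overall order of the pair undecided.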